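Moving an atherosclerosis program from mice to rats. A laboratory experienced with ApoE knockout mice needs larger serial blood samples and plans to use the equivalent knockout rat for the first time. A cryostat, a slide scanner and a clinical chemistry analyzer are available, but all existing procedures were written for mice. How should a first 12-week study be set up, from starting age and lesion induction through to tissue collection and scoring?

I'd run this as a pilot, because ApoE knockout rats develop lesions much more slowly than mice, and 12 weeks may yield only sparse fatty streaks. Start at eight weeks old with 8 to 10 knockouts on Western diet (21% fat, 0.2% cholesterol), six on chow and six matched wild-types on Western diet, balanced for sex. Get approval for extra knockouts to continue to 24 weeks or beyond. If you need substantial lesions by week 12, add carotid balloon injury around week two, accepting that this models injury-driven disease.

Avoid Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholate, which can kill knockout rats suddenly within two weeks, apparently through pulmonary edema. Tolerance varies between labs and even Western diet isn't guaranteed safe, so try yours in a few knockouts for four weeks first, checking breathing twice daily and lipids weekly. Return to chow if lipids keep climbing steeply, and euthanize and necropsy any rat with labored breathing.

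In the 12-week study, weigh weekly and collect 300 to 500 µL from the tail or saphenous vein at baseline and every two weeks, after a consistent four-hour fast. Keep each fortnight's total below 10% of blood volume, about 1.9 mL for a 300 g rat. Validate dilutions on your analyzer early, because cholesterol may exceed its range and lipemia interferes with other assays.

At termination, bleed by cardiac puncture under deep anesthesia and perfuse with 100 to 200 mL of PBS. Collect the liver, heart and aorta down to the iliac bifurcation. Fix in 4% paraformaldehyde for 24 hours, then sink the heart base in 30% sucrose and embed in OCT. Practice on a spare rat first, since root orientation is easy to get wrong.

Cut 10 µm sections from the first appearance of the valve leaflets, sampling eight to ten levels about 200 µm apart to cover the longer root. Stain with Oil Red O, keeping adjacent sections for H&E and CD68 (clone ED1), as your mouse macrophage antibodies may not cross-react. Stain the opened aorta en face after removing all adventitial fat.

Scan and score blind, reporting mean root lesion area and percent en face coverage per rat. Also record lesion incidence and intimal macrophage counts, which remain informative when areas are tiny, and use the results to size the main study.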